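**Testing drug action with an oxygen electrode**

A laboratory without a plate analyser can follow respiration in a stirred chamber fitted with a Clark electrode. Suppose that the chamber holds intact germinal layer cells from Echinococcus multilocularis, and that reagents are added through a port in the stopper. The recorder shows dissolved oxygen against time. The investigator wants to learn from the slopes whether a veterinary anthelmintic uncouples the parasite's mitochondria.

The conventional run ends with rotenone plus antimycin A, and the final slope is subtracted as non-mitochondrial. This fails if the inhibitors leave respiration unchanged, as they can in these cells. Corrected rates then approach zero and ratios become erratic, although the mitochondria still respond to FCCP. Changing the oxygen sensor does not repair that arithmetic.

The insensitivity is a single laboratory's Seahorse observation, so begin by checking it in your chamber.

1. Calibrate the electrode and record the drift with medium alone.
2. Compare rotenone plus antimycin A with vehicle, confirming the stocks on mammalian cells. If the parasite cells are unresponsive, omit the inhibitors and the subtraction. If their rate settles clearly lower, use the conventional correction.
3. Titrate FCCP and the drug separately, because optimal concentrations may differ between compounds and between instruments.
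4. With fresh cells, record baseline and add oligomycin, starting from the plate concentration of 1.5 µM. Measure the steady consumption rate, which must be well above cell-free drift.
5. Add drug, FCCP or matched DMSO in separate runs, and measure the new rate before oxygen becomes limiting.
6. Calculate **(rate after − rate before) / rate before** across that addition. Compare the drug with both controls in at least three independent experiments.
7. Treat separate cells for one hour with drug, FCCP or DMSO, starting at 10 µM compound. Add 0.1 µM TMRE for 30 minutes, wash, and image about 30 aggregates per condition. Divide each aggregate's integrated fluorescence by its area.

A steeper oxygen decline combined with dimmer staining supports uncoupling, because the cells respire faster while losing membrane potential. The mitochondrial share of total consumption remains unknown. Permeabilized cells and isolated mitochondria, which are also common in such chambers, need their own inhibitor check.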